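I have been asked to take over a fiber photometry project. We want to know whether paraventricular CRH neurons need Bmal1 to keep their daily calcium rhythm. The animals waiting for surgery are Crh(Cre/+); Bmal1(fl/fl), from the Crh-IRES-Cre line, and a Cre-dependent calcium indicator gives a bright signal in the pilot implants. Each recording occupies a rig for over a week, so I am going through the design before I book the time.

The bright signal tells me that Cre has recombined some viral genomes. It does not tell me that both chromosomal Bmal1 alleles are gone. With one copy of this driver, these neurons retain BMAL1, presumably through incomplete recombination. I could record a working clock and call it dispensable.

I will therefore intercross the waiting mice and keep the quarter that are Crh(Cre/Cre); Bmal1(fl/fl). My PCR must detect both the wild-type and knock-in Crh alleles to count copies.

Two knock-in alleles might have effects of their own, so I will also implant Crh(Cre/Cre); Bmal1(+/+) controls. I would abandon homozygosity if they were abnormal or the insertion disabled Crh.

Other labs' experience is mixed, so staining comes before further surgery. I will co-stain CRH and BMAL1 in one-copy and two-copy floxed mice, giving intraventricular colchicine 24 hours before perfusion. I need loss in CRH neurons, with neighboring cells and the suprachiasmatic nucleus spared.

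Finally, I will record in constant darkness, because a light cycle can drive these neurons rhythmically even without BMAL1.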